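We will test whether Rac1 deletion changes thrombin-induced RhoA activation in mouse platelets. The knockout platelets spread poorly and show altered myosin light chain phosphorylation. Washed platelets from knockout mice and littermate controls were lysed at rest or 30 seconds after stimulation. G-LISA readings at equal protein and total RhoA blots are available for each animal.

Platelets have no nucleus and do not divide. Synchronized fractions are needed when cycling cells have a division defect, because a RhoA increase restricted to G2 can disappear in a mixed lysate. These samples contain no cell cycle phases to average over, so we will analyze the existing readings directly. We will subtract blanks, average technical replicates, and calculate each animal's change from rest to stimulation. We will compare that change between genotypes, treating the mouse as the experimental unit, and report the difference with its confidence interval alongside total RhoA.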